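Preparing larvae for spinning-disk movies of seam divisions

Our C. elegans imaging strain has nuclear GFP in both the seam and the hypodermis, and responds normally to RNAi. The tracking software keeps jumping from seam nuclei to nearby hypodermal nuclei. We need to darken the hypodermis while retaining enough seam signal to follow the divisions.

A hypodermal hairpin can silence GFP locally without visibly dimming the seam, even with systemic RNAi intact.

1. Express an intron-spaced GFP hairpin from dpy-7syn1. Native dpy-7 is weakly active in the dividing cells you want to film.
2. Keep your current background and expect bright seam nuclei. Assuming spread would cost a probably needless cross.
3. Compare both tissues with non-carrier siblings at identical laser power and exposure, at every stage filmed. Confinement has not held in every lab's system.
4. If seam signal falls, retest in sid-1 mutants, where recovery indicates transport.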